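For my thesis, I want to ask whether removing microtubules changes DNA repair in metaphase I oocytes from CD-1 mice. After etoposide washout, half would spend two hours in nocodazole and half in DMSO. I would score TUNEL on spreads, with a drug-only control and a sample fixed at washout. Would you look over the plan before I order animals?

Order enough mice to measure recovery by comet assay. TUNEL will drop further in nocodazole even though plenty of damage remains, making that arm look best repaired. Both of your controls will pass, because the misleading drop develops only during recovery.

Run comets on undamaged, freshly damaged and recovered oocytes from both arms. Within each replicate, work out the share of damage left as (recovered − undamaged)/(freshly damaged − undamaged). Write that nocodazole improves repair only if the comets show a smaller share left than in DMSO.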